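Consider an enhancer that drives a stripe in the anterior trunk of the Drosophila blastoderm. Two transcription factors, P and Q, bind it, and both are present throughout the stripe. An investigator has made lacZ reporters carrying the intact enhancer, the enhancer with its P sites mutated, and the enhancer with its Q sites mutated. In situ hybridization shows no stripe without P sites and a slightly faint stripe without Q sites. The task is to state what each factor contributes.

Mutate both sets of sites in one reporter before assigning either role, even though the P mutant is already blank. P may activate, or it may prevent Q from repressing. In the second case, Q is held in check in the intact enhancer, so its sites can seem inert or mildly activating. Depleting P cannot separate these explanations, since both predict a lost stripe.

Stain all four lines in one batch, normalize the stripe to a co-stained reference, and calculate two differences:

- Q's effect with P sites intact is the Q mutant minus the wild type.
- Q's effect without P sites is the double mutant minus the P mutant.

If the first is near zero or slightly negative and the second is clearly positive, Q represses and P is a counter-repressor, which might also activate. Two positive differences indicate an ordinary repressor opposing an activator. If the double stays blank, P is a plausible activator, although it could be blocking an untested repressor. These roles belong to the mutated sequences until independent evidence identifies the proteins acting there.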